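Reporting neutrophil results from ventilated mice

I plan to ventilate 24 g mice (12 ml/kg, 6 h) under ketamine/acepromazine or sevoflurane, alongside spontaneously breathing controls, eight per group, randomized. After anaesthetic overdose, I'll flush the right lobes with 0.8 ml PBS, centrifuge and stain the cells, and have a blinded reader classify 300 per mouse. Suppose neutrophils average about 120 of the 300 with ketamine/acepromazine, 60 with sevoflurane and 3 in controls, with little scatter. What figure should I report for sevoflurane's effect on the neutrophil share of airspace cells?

Let's follow a neutrophil from the blood to the tally. It lodges in a lung capillary, crosses the interstitium and enters the airspace. Cells that stop along the way are missed, but we are asking about airspace cells, so that is appropriate.

Next we flush, and some fluid stays behind. Injured lungs could return less than healthy ones, which would matter for total counts or cytokine concentrations. For a share, though, recovering half the fluid halves both numerator and denominator. We would need selective recovery of one cell type, and adherent macrophages are the obvious candidate. How selective would it have to be? Neutrophils to other cells run at 120:180 with ketamine/acepromazine and 60:240 with sevoflurane, a 2.7-fold difference. Erasing it would take a recovery bias that large between two identically ventilated and lavaged groups. A modest bias is possible, but that much is unlikely.

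Could the flush add cells? A volume of 0.8 ml fills the right lobes generously and might cause a little bleeding. But mouse blood leukocytes are mostly lymphocytes, and each arrives with roughly a thousand red cells. Enough blood to move our percentages substantially would be obvious on the slide, and it could hardly create a 40% neutrophil share.

Then we spin, stain and classify. Some cells stay in the supernatant or break, but both groups receive the same handling, and losses that are indifferent to cell type cancel again. We end with 40%, 20% and 1%.

We should report that sevoflurane halved the neutrophil share of lavaged airspace cells, from 40% to 20%, a fall of 20 percentage points relative to ketamine/acepromazine. Subtracting the control value barely changes this, giving 51%. We should keep the word "share", since absolute neutrophil numbers would require total cell counts.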